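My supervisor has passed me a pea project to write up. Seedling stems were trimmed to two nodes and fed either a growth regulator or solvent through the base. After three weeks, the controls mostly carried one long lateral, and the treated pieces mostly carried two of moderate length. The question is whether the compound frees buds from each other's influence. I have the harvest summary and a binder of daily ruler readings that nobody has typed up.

The binder has to come first. Dividing the longer lateral by the total at harvest will put treated stems near 0.5, but suppose the compound simply makes the winner quit early. The loser could then grow out and match it, even after being thoroughly suppressed. I need to know whether their growth overlapped.

I'll enter the readings and trace upper against lower length, day by day, for each stem. Shared growth will run up the diagonal. Lasting dominance will stay beside an axis. Taking turns will follow an axis and then bend sharply inward. I'll compare how often each occurs between treatments, and check the time curves for second buds waking as the first ones fade.

For stems that take turns, the ratio should climb and then drop. Its value before the leader stops is worth showing, although that isn't a validated correction.

I only know of this behavior in certain Arabidopsis lines, so the pea curves must decide. If leaders do stop early, treated single-node pieces will tell me whether they also stop without a neighbor.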